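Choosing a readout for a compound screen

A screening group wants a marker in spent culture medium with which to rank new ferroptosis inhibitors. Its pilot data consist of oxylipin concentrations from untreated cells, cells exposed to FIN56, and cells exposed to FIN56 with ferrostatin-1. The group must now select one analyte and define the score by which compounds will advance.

Validate the marker against ferrostatin-1 alone and cell-free medium before scoring any compound. Ferrostatin-1 can suppress prostaglandin release in healthy cultures, so restoring the untreated concentration does not show that a marker tracks ferroptosis. A screen built on that assumption could promote ordinary cyclooxygenase inhibitors that save no cells.

Repeat the pilot with all five conditions, matching serum and timing. Require a release marker to be higher after induction than in both untreated cultures and incubated cell-free medium. Many oxylipins pass only the first comparison, because they arrive with the medium and dying cells cease to consume them.

Next, divide induced by untreated, and co-treated by inhibitor alone. Accept the marker if the latter ratio approaches one and is clearly smaller, as tested by the interaction in a two-way ANOVA of log concentrations. Comparable ratios leave it unvalidated. Check that inhibitor-only values are quantifiable.

Carry this pairing into the screen, since basal effects of new compounds are unknown. Score each by its induced-to-uninduced ratio, and confirm protection by measuring death directly.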